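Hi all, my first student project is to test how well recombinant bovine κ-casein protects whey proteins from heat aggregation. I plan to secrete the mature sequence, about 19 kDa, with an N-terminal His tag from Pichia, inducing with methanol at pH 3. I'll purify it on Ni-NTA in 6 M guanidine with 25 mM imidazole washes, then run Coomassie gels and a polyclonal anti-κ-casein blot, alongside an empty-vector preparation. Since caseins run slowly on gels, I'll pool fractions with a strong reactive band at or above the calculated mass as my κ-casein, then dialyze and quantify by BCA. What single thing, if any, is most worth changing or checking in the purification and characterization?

Your purification handles several likely problems. Guanidine should break up noncovalent casein aggregates and expose the tag, while the imidazole washes reduce host proteins. The empty-vector preparation will reveal host bands that cross-react with the antibody. BCA has some protein-to-protein bias, but after dialysis it is adequate for comparing doses.

The pooling rule is less secure, because it treats a reactive band at or above 19 kDa as full-length protein. κ-Casein is largely disordered and easily cleaved. Inducing at pH 3 suppresses some Pichia proteases, but aspartic proteases remain active in acid, and κ-casein is famously sensitive to one such enzyme, chymosin. Cleavage at or beyond its Phe105–Met106 site would remove some or all of the hydrophilic C-terminal tail while leaving your N-terminal tag attached. The product would bind nickel, react with a polyclonal antibody and be absent from the empty-vector control.

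Would the gel exclude it? A fragment ending at residue 105 is about 13 kDa with the tag, so it might fall below your cutoff. However, intact κ-casein commonly runs several kilodaltons above its true mass, so a 16 or 17 kDa fragment could easily appear at 19 kDa or higher. Yeast glycosylation or an incompletely removed secretion leader could lift even shorter fragments into your pool.

This matters because the charged tail helps keep κ-casein and its complexes with whey proteins dispersed. A truncated preparation could protect poorly or even promote aggregation, and you would attribute that behavior to κ-casein itself.

The main risk is therefore C-terminal truncation that passes all your current checks. Before pooling, get an intact mass spectrum of the reduced candidate fractions, asking the facility to allow for mannose additions in steps of 162 Da, and pool only those dominated by the full-length chain.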